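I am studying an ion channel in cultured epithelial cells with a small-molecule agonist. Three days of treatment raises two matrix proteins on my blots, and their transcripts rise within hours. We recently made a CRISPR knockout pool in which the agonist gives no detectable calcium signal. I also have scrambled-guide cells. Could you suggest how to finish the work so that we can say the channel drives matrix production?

Your priority is to measure both proteins in the knockout. Calcium imaging covers minutes, while three days may let a compound act through other routes. The slow effects of the PIEZO1 agonist Yoda1, for instance, often vanish with channel loss, even at four days, yet protein changes can partly persist when early transcripts are blunted. Labs differ on this, so assume neither outcome and check your cells.

1. Treat knockout and scrambled cells together, each with time-matched vehicle, in at least three independent experiments. Compare their baselines too.
2. Genotype the pool and keep passages low. At every passage used, confirm that the calcium response is absent up to your highest dose.
3. Show that the knockout can still respond, using ATP for calcium and an unrelated inducer for your proteins.
4. Collect early RNA and late protein at several doses. A dose response alone does not establish specificity.
5. For every endpoint, calculate the retained fraction, R = log(treated/vehicle in knockout) / log(treated/vehicle in control). Zero means full dependence and one means none. Give its confidence interval, since small control responses make R unstable, and test the genotype-by-treatment interaction, matched by experiment.
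6. Confirm with siRNA, and use an intracellular chelator to test whether the early responses need calcium.

Build your claim on doses and endpoints with a strong control response and low R, crediting the channel only with what its removal eliminates.

If a protein still rises, the knockout has not necessarily failed. The agonist may have another target, or the pool may retain functional cells. Separate these possibilities with validated null clones before calling the remainder off-target, and limit the conclusion to this agonist in these cells.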